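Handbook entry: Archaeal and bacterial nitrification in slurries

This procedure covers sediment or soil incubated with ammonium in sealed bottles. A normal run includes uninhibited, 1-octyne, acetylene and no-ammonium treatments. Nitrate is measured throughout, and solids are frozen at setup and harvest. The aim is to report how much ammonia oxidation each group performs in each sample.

1. Count both groups' amoA genes at setup and harvest in every treatment, because even renewed octyne can leave bacteria working.
2. Flag samples whose bacterial counts and nitrate both climb under octyne. Subtraction would mislabel that bacterial activity as archaeal.
3. For each flagged sample, estimate residual bacterial activity by fitting growth and nitrate production across all treatments together. Inhibition varies between materials, so never borrow another sample's estimate.
4. Calculate shares from the fitted inhibitor-free rates. Wherever inhibition remains unverified, report "octyne-resistant nitrification, possibly including bacteria," since nitrate alone cannot identify its source.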